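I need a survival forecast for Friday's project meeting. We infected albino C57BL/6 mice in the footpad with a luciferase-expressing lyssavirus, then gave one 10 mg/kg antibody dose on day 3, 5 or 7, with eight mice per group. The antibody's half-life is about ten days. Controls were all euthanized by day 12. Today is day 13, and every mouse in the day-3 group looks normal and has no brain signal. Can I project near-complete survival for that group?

Not yet. Those mice would look the same today if their disease were only delayed, so their health should barely raise your forecast. Present them as "alive on day 13, outcome pending."

Above all, book housing for about four months. Mice with normal immunity can relapse and die more than two months after infection, and getting through week three does not clear them.

Scan the foot, spine and brain throughout, especially on days 17–24 for that group, which is two to three weeks after dosing. The fraction of antibody left is 0.5^(days since dosing/10), or about 38% falling to 23% over that window. Increase welfare checks whenever brain signal appears, and finish with quantitative RT-PCR on survivors' tissues.

Compare the three schedules on final survival. I would expect day 3 to do best, but labs report mixed outcomes, so check that, remembering that eight per group resolves only large differences.

Next time, add treated Rag1 knockouts and an equally neutralizing Fc-disabled antibody to see how much control depends on the host.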